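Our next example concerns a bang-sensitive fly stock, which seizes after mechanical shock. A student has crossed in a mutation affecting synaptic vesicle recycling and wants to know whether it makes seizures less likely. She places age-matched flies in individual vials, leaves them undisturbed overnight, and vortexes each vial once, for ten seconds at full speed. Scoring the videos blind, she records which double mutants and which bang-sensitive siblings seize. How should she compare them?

Ask what each animal experienced before the test. In electrical assays that climb through voltages, weak trains can apparently protect against later seizures, and unequally across genotypes. There you would need separate flies started above the usual threshold.

Her flies, however, were rested and then shaken once at full strength. There were no weaker attempts to leave any protection behind. She can go ahead and compare the fractions seizing with Fisher's exact test, giving the difference and its confidence interval. A convincingly lower fraction in double mutants supports suppression of mechanically induced seizures.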